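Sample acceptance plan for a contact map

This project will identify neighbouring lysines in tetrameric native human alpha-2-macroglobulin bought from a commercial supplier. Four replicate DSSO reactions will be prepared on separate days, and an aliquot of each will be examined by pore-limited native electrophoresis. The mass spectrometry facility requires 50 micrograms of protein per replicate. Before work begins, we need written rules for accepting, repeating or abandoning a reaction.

Acceptance will rest on the amount of tetramer recovered by size-exclusion chromatography. Electrophoresis alone would fail usable replicates, since this protein partly resolves into dimers on pore-limited gels after DSSO although it elutes intact from a column.

Reactions will contain 0.42 µM protein and 420 µM DSSO, stand for one hour at room temperature, and be stopped with 50 mM Tris-HCl. Each will have a solvent-only partner. Both will be applied at the same concentration to Sephacryl S-300 HR equilibrated in 20 mM HEPES-NaOH, 150 mM NaCl, pH 7.4. Only well-resolved tetramer fractions will be pooled.

We will report these runs as evidence that intact complex was recoverable. They cannot distinguish splitting during electrophoresis from free dimers that are too scarce or exchange too quickly to resolve.

A dissociated control will prompt correction of the stock or column conditions. If the control holds but the treated tetramer is mostly lost, we will repeat with less DSSO. Every replicate with an intact control and at least 50 micrograms of pooled tetramer will be digested, whatever dimers its gel shows.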